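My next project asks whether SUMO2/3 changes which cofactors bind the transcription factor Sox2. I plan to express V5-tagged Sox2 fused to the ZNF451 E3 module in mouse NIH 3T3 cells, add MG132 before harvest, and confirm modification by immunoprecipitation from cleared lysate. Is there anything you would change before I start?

Test the MG132 before relying on it. With a p53 fusion to that module, it lowers the SUMO2/3 signal recovered from cleared HEK293 lysates, despite being added to protect conjugates. That decrease isn't established for Sox2 or mouse cells, and labs disagree about what proteasome inhibition does. Treat sister dishes with drug or vehicle, immunoprecipitate the fusion, and calculate SUMO2/3 signal divided by V5 signal. If the proteasome is removing your conjugates, MG132 should help. Keep it if the ratio rises, and drop it otherwise.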